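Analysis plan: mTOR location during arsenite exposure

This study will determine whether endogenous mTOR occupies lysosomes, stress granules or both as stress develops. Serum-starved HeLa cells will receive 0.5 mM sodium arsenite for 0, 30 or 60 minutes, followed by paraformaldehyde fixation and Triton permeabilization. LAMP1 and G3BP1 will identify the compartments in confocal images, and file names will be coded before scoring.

Each compartment will have its own mTOR antibody. The lysosomal endpoint will use Cell Signaling 7C10 with LAMP1, and the granule endpoint will use Santa Cruz sc-1549-R with G3BP1. Because they share a rabbit host, they will be applied to duplicate coverslips at every time point. A single antibody, even one validated by knockdown, could miss a whole pool and falsely suggest exclusive localization.

The outcome per cell will be mean intensity within the marker mask divided by mean intensity in adjacent cytoplasm. Cells without granules will receive no granule score. Comparisons will remain within each antibody, and shares of total mTOR will not be estimated.

Raptor will be measured on further duplicates, since lysosomal mTOR alone does not demonstrate intact mTORC1. Granules positive only for Raptor will prompt testing of another mTOR antibody.

As a quality check, most cells should show perinuclear lysosome clusters by 60 minutes. Antibody selectivity has only qualitative support, so each signal will be accepted only if mTOR knockdown reduces it.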